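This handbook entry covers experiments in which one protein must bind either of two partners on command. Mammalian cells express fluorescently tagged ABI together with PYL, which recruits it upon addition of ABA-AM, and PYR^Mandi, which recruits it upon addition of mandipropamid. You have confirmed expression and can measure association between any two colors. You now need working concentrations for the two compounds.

A receptor redesigned for a new ligand can keep some response to the old one. At 5 µM, ABA-AM weakly activates PYR^Mandi, whereas mandipropamid has no detectable effect on PYL.

1. Challenge both receptors with each compound at 5 µM. Checking only the intended pairs hides the leak, and competition from PYL does not prevent it.
2. Subtract the signal from unlinked fluorophores and normalize to tandem fusions, both recorded that day, because small signals need a reliable scale.
3. If you use cross-correlation, fit a diffusion model before calling a pair negative. Weak binding yields sensible parameters, while noise does not.
4. Reduce ABA-AM, trying 200 nM. This matters most, because unwanted binding should drop under a tenth while PYL still recruits ABI within about ten minutes.
5. Confirm that intended binding is sufficient, since the two switches need not be equally efficient.
6. Anchor the receptors to separate structures and compare ABI colocalization before and after dosing. These concentrations have limited support, from COS-7 cells, and need confirming in yours.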